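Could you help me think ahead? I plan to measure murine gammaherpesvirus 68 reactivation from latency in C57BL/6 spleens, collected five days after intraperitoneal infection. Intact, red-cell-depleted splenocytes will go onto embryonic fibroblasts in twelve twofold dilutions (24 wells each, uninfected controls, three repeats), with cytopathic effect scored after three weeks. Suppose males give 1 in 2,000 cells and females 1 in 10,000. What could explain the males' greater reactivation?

At face value, male spleens would contain five times as many cells that reactivate virus. That could mean a larger latent reservoir or more efficient reactivation per infected cell, perhaps through sex differences in interferon responses or hormone signalling.

That reading requires the cytopathic effect to come from virus that was latent at harvest, and the fibroblasts respond equally well to infectious virus that was already there. Five days after intraperitoneal infection, the spleen is in the acute phase of lytic replication, and latency is only beginning to be established. Productively infected cells and cell-associated virions will survive washing and red-cell depletion, and one infectious unit can destroy a monolayer over three weeks. They could easily account for most of your positive wells.

This background won't cancel between the groups, because acute replication may itself differ by sex. If males simply control the early infection more slowly, you could get your fivefold difference with no difference in reactivation. The uninfected controls would stay clean, and all three repeats could agree.

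To measure reactivation, harvest at about days 16 to 18, when acute virus has largely cleared from the spleen, and consider day 42 or later for long-term latency. Beside each intact-cell series, plate the same dilutions of mechanically disrupted cells. Disruption prevents reactivation while largely sparing virions, so these wells should be nearly all negative. Add limiting-dilution PCR for viral genomes to distinguish more infected cells from more reactivation per infected cell. If day five interests you in its own right, compare splenic titres by plaque assay.

As planned, the result would most likely mean that males have more productive infection in the spleen at day five. It would not establish that they reactivate more.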